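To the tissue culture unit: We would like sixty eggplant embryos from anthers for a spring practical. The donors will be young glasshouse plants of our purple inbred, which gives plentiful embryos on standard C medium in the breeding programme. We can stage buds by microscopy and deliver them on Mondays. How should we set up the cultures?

Requests like this make us ask whether an inherited recipe suits the material, since anything tested far from its preferred conditions can look incapable. In eggplant, some genotypes form only callus on C medium, yet give direct embryos on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside.

That trap requires a genotype poorly served by the standard recipe. Your only donor already produces embryos well on it, so there is no hidden failure to uncover.

Use C medium as usual, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Choose anthers rich in vacuolate microspores, and follow the breeding programme's incubation schedule. Divide sixty by its yield of normal embryos per anther, and plate that many anthers.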